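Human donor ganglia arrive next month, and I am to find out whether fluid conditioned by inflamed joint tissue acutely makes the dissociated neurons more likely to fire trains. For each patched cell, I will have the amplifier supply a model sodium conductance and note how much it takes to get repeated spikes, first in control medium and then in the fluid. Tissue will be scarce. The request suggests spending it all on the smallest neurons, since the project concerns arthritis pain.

Before committing the tissue, I need to know which cells have room to move. Small neurons can start so near repetitive firing that even an active fluid would barely lower their threshold. Medium–large neurons may lose about half of theirs under inflammatory mediators, making them the better bet. That expectation is thinly supported, and I cannot assume a 30 µm cutoff for human cells. I will measure baselines across sizes first, favour transiently firing cells with high but reachable thresholds, and analyse small cells separately.

With temperature and model kinetics fixed, I will bring each cell to −65 mV in both solutions. At every conductance I will find rheobase afresh, within 50 pA, using two-second steps. My endpoint is the lowest conductance per picofarad that gives more than three spikes there.

I will subtract the value in fluid from baseline, because ratios on a log scale break when a cell reaches zero. Those cells stay in. Repeated measurements in control medium will reveal drift, and I will account for baseline when comparing shifts.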